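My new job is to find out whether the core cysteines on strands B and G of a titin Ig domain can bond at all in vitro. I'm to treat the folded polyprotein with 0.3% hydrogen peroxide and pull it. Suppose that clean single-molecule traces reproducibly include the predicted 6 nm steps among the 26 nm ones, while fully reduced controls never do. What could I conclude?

The reagent has to work inside a packed structure, and poor entry makes any such target look less reactive than it is. Buried titin pairs do stay mostly reduced in peroxide, probably because the fold limits access. Anyone wanting high conversion would include 1 mM CuCl₂ overnight.

Could that change my answer? Poor access lowers the number of bonded domains, but it can't create steps of the predicted length that the controls lack. I've been asked whether the bond is possible, and a reproducible minority establishes that. I'll keep the treatment as it is and, if those steps appear, report that the pair can bond in vitro.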